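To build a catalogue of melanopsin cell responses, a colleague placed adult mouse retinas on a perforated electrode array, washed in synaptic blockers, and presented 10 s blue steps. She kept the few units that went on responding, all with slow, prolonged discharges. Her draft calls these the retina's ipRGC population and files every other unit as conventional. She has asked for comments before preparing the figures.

The catalogue probably contains mostly M1 cells and may cover only a third of putative ipRGCs. Weaker melanopsin currents likely influence spikes only while synapses are working.

I recommend new recordings with a second classifier ahead of the blockers. Following 90 minutes of dark adaptation, alternate two spectra that differ for melanopsin but match for each cone opsin. Even the weaker must transiently saturate rods. Show each ten times for 10 s, with 80 s dark gaps. Score a unit positive when the melanopsin-rich light raises firing in the final 5 s or the 10 s afterward (t-test, p < 0.0025), with no comparable rise in the opening 0.5 s, which rods and cones dominate.

Most importantly, pool these units with the blockade positives. Demanding agreement would discard nearly all her present cells, which tend to fail the spectral test. Relabel the remainder as having "no detected melanopsin input."

Not every lab finds the same pattern, so she should repeat both tests in melanopsin knockouts and tighten thresholds if purity matters most.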